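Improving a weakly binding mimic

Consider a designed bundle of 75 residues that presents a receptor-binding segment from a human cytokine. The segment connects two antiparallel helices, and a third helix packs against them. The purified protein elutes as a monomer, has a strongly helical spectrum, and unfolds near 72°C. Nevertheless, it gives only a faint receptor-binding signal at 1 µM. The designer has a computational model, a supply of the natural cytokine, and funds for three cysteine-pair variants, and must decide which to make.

The three variants should sample different parts of the bundle, including the end farthest from the motif. Clustering them around the graft assumes that a stable scaffold has nothing left to correct. Yet spectra, elution profiles and melting curves can all look excellent when helices are splayed or out of register.

A simple description is apparent KD = intrinsic KD / f, with f the binding-competent fraction. A protein can be almost entirely folded while f remains small. Because a helix behaves like a stiff rod, a tether some twenty residues away may reposition the motif. The gain can exceed an order of magnitude and surpass that from a local crosslink.

Begin by setting a target. Mutate the cytokine to remove the receptor contacts absent from the graft, and measure its affinity. A design already at this value has less to gain.

Next, examine all interhelical pairs for Cβ separations of about 3.5–4.5 Å and χ3 angles near ±90°. Reject those that replace receptor contacts or residues shaping the motif. Select one scaffold-only pair joining the far ends of the two motif-bearing helices, one pair near the graft junctions, and one linking the motif to the third helix.

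Purify the variants and exclude disulfide-linked dimers by nonreducing electrophoresis. Measure each alongside the parent, including any intended merely as a stabilizer. A broad scout, such as 5 nM to 50 µM, locates each KD, and a separate twofold series centered there refines it. Lengthen the dissociation phase to accommodate tighter binders.

Finally, rank the variants by affinity and off-rate, since a higher melting temperature does not establish correct geometry. Treat a large gain in a clean monomer as plausible, compare it with the target, and solve the complex structure if possible.

The evidence for this practice is slender, and the mechanical explanation is an inference. Distant sites deserve testing, but only measurement shows which location suits a given bundle.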